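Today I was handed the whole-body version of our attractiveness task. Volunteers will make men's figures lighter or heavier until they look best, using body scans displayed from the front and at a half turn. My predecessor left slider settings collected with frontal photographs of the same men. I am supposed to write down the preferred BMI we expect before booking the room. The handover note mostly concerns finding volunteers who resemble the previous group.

These numbers arise from people judging a depiction, so the optimum belongs partly to the display. With young men's faces, two-view 3D runs about 1.4 BMI units above frontal photographs, removing the apparent wish to slim from 22. Different raters or transform faces barely move it. I should therefore worry about format before recruitment.

I can't assume that offset holds for bodies. I'll have pilot volunteers adjust photographs and scans in randomized blocks, average their scan-minus-photograph differences, and add that to my predecessor's mean. Until then, I won't predict slimming.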